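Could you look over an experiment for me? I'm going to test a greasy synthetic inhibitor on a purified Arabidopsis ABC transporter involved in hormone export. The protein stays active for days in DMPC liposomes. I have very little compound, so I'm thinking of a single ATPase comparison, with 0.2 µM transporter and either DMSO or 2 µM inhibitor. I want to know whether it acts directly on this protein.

A negative result from that single comparison would be hard to interpret. With the bacterial transporter MsbA, ten equivalents of G907 slow hydrolysis in native-like POPE/POPG, while a substantial drop in DMPC/DMPA takes about 300, although the protein works in both.

Split your next purification between DMPC and a blend modelled on the plant membrane where your transporter lives. Give each DMSO alone and 2, 20 and 60 µM inhibitor, in small volumes to save compound. Keep final DMSO, lipid-to-protein ratio, temperature and preincubation the same, and express each rate relative to the DMSO control in its own lipids. If only the top dose works, check for aggregation and vesicle damage.

Is the plant-like blend sure to reveal inhibition? No. The gap is known for G907 and MsbA in those two mixtures and may not extend to your system. Your compound might also have another target.

Run the eight conditions anyway. If nothing inhibits, verify the compound and assay. Stay with DMPC if low doses work in both, and move to the blend if it responds at a far lower dose.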